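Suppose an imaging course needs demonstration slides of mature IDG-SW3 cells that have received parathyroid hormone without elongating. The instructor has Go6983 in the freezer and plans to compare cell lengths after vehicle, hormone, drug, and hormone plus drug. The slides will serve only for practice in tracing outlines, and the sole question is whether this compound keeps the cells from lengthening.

A treated cell's length reflects everything the drug does, to its intended kinase and to anything else. The difference between hormone wells with and without drug therefore measures the compound's total effect. Assigning that effect to a kinase takes a second, unrelated inhibitor, because drugs against the same kinase disagree about elongation in these cells.

Here, however, the total effect is exactly what the instructor wants, since the slides make no claim about PKC. One inhibitor is enough. Run the four conditions, and use Go6983 for the slides if it prevents the lengthening.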